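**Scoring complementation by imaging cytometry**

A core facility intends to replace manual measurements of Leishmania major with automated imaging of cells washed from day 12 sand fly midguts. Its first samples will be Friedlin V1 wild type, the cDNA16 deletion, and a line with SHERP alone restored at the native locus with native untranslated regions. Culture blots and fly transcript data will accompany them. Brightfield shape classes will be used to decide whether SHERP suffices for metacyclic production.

Shape counts reveal whether a construct rescues, but on any instrument they leave protein expression unknown. This add-back shows SHERP normally in culture and makes transcript in flies, yet lacks detectable staining there at day 12.

Include an intact-locus add-back, and reserve gut material from every line for side-by-side SHERP immunofluorescence, recording cell stages. A verdict of insufficiency requires normal protein in a line that fails where the intact locus succeeds. When protein is undetectable and metacyclics are scarce, either might account for the other, so record SHERP's sufficiency as unresolved.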